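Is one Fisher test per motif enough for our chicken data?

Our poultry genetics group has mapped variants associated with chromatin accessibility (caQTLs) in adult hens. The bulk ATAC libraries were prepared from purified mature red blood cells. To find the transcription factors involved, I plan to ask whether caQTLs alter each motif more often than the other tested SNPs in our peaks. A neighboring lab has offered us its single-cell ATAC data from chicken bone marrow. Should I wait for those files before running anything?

You can start today. The deciding detail is that you purified mature red cells.

Single-cell data help this analysis when the bulk peaks come from several cell types, as they would in whole marrow. There, a motif that matters in one lineage also has many irrelevant matches in other lineages' peaks, and a pooled test can miss it. The remedy is to compare caQTLs and controls within each lineage's accessible regions. Your purification has already narrowed the peaks to one lineage at one stage, and carving them up with marrow annotations would cost power for little return.

For each motif, build the table you planned, with caQTLs and non-associated SNPs as rows and altered and unaltered as columns. Apply the same allele score cutoff to both rows, run Fisher's exact test, and correct for multiple testing.

To get direction, subtract the less accessible allele's score from the more accessible allele's score and sum over caQTLs. A positive total links the motif to opening, and a negative total links it to closing.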